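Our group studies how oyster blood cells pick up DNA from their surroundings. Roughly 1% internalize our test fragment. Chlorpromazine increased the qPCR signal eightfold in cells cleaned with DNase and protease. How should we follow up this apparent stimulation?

Rule out membrane damage first. With so few cells taking up DNA, leakage into the others can overwhelm any inhibition, despite enzyme cleaning. Titrate the drug in your oyster cells, since safe doses vary by cell type, and add an impermeant dye with labeled DNA. If leaky and competent cells carry similar amounts, newly leaky cells must stay far below 1% before you interpret pathways. Otherwise, change drugs. This precaution is reasoned but untested, so check microscopically whether the extra DNA lies in dye-positive cells.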